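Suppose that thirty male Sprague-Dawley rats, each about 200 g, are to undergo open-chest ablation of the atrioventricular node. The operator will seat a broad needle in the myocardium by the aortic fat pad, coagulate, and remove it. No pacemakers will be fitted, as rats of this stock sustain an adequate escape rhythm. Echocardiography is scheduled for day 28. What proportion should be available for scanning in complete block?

Death from an unpaced slow heart is the obvious objection, but the escape rhythm answers it. Consider instead that a conductor is heated within living tissue and then extracted. The coagulated layer adheres to it, and where the tissue encloses circulating blood, extraction can open a leak.

In this case the leak would be in the heart. A broad needle may block conduction at once in roughly two thirds of rats, yet half or more can bleed to death, and very few may remain blocked. Early success would thus greatly overstate the number available on day 28. Laboratories disagree on this point, and some use needles successfully.

The plan improves once it is recognised that chronic block does not depend on penetration. Replace the needle with a smooth, blunt tip 0.8 mm across, placed on the surface between fat pad and aorta. Diameter matters, since a 2 mm tip generally touches the aorta and causes lethal haemorrhage. Apply 25 W in coagulation mode for 3 seconds, repeating once if block is absent a minute later. About four fifths may then reach scanning in block, an estimate to confirm in a local pilot that counts every operated rat.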